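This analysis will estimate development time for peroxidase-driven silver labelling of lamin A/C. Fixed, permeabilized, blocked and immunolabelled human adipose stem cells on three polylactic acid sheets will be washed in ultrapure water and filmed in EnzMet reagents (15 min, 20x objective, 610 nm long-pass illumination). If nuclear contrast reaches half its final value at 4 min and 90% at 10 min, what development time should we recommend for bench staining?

I picture a peroxidase molecule tethered to the lamina of a fixed cell. The water wash removes chloride and phosphate that would precipitate silver, and a brief, wet transfer leaves the enzyme active. Once the reagents are complete, it starts depositing metal around itself. By four minutes the nucleus is clearly darkening, and by ten the gain is slowing, perhaps because the enzyme is becoming buried or inactivated.

Throughout this it is illuminated, so I wonder whether light is doing some of the reducing. To distort the timing, that reaction would have to rival catalysis at the nuclei. Silver photoreduction is driven mainly by ultraviolet and blue light, which the 610 nm filter removes, and the wash leaves little halide to form photosensitive salts. I expect a negligible contribution, so an enzyme on the bench should follow much the same course.

I would recommend about 10 minutes for similar sheets at the same temperature and reagent concentrations, followed promptly by a water rinse. That gives 90% of the contrast seen at 15 minutes, while the last five minutes add little signal and allow more background.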